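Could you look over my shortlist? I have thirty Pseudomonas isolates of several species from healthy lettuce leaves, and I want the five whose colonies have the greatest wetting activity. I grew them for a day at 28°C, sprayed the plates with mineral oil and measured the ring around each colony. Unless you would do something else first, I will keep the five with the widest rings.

Test colony extracts from all thirty first. Rings partly reflect travel across agar, so you could discard an isolate whose potent surfactant barely moves. How often that happens is unknown.

Grow parallel plates in triplicate and spray one set. Vortex each unsprayed colony in 500 µL of sterile water for 10 seconds, pipette 20 µL onto flat Parafilm, and measure the diameter after one minute against water and 1% SDS. Choose your five by the widest drops, report ring widths separately as reach, and retest isolates on which the assays disagree.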